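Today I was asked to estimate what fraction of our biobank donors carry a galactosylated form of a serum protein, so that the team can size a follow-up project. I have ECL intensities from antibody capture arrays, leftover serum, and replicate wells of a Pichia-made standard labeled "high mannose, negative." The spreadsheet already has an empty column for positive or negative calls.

Ordinarily I would threshold on the standard, but lacking galactose does not make it ECL-negative. High-mannose yeast protein can give more ECL signal than a galactosylated form, which would make me undercount carriers. Support for this is limited and labs disagree, so I will check the standard against buffer-only spots.

I will digest serum aliquots with β1-4-galactosidase alongside mock digests, verifying removal and equal capture. My cutoff will be the mean plus three standard deviations of replicate digested wells. Only donors who exceed it and lose signal on digestion will count toward the fraction.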